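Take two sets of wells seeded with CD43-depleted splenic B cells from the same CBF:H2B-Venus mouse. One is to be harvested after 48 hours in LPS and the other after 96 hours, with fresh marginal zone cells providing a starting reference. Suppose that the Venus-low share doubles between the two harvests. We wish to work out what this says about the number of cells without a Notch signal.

Begin with one cell whose background-subtracted fluorescence is F0. Histone fusions are usually long-lived and are shared between daughters, so after n divisions without synthesis we expect roughly F0/2^n. More generally:

F = F0/2^n + S − L

Here S is newly made Venus still present, and L is any loss of the original stock beyond dilution. Reporter transcription during culture enters through S, so a low F does not by itself identify an unsignaled cell.

Holding n constant looks sufficient, but it is not. In these LPS cultures, cells further along plasma cell differentiation are more often Venus-low at equal n. Whether that reflects dimmer founders, less synthesis or extra loss is unsettled. In every case, the pooled dim fraction depends on stage s as well:

P = Σ w(n,s) × p(n,s)

The weight w is the share of cells in each division and stage, and p is the dim fraction within that group. Between harvests the weights shift, so P can rise with no change in any p. We therefore need the individual p values.

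To obtain them, label the cells with CellTrace Far Red. Plate 5 × 10^5 per flat-bottom well of a 96-well plate in supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS. At each harvest, stain CD138, B220 and viability, then tabulate Venus-low percentages by generation and CD138 level. The table exposes differentiation-associated dimness without converting Venus into a corrected signal.

An independent readout is still needed, since about half of fresh marginal zone cells are dim despite high levels of the Notch target Hes1. Gate that reference as CD21-high, CD23-low, and record its dim percentage and bright-peak median separately. For Hes1, fix reference and cultured cells in 2% paraformaldehyde for 10 minutes at room temperature, permeabilize in ice-cold 100% methanol for 10 minutes, and stain for 1 hour at room temperature. Because Hes1 has other regulators, a high value establishes target expression without proving current signaling.

Compare 48 with 96 hours only in groups populated at both times, and leave every dim, Hes1-high cell out of the unsignaled count.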